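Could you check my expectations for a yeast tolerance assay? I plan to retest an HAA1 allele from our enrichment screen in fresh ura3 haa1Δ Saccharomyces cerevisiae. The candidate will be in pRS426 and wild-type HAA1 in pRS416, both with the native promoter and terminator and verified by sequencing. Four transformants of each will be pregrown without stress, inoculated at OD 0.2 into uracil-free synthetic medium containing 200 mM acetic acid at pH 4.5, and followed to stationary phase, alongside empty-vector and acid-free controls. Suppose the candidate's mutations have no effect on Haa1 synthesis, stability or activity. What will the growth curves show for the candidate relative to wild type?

My first thought is that neutral mutations should give overlapping curves, so I'll check what else each component does. The acid, pH and unstressed pregrowth treat both strains alike. Uracil-free medium maintains the plasmids, and both complement ura3, so auxotrophy itself should contribute little.

The backbones do more than carry the gene, though. pRS416 is centromeric, at roughly one to a few copies per cell, whereas pRS426 is a 2-micron vector, at roughly twenty or more. The native promoter won't cancel that difference, so the candidate strain should make considerably more Haa1. Would that matter? Haa1 activates the acetic acid defence genes, including TPO2, TPO3 and YGP1, and raising its dosage improves tolerance. With about 130 mM undissociated acid present, I'd expect that benefit to outweigh the modest burden of the extra plasmid. Empty vectors can't reveal the effect because they carry no HAA1, and acid-free cultures don't test it.

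So I expect the candidate to look more tolerant despite its neutral mutations, mainly through a shorter lag and perhaps somewhat faster growth in acid. Without acid it should grow similarly or slightly more slowly. To test the allele itself, I'd put both versions in pRS416 or integrate both at the native locus, where their curves should overlap. Wild-type HAA1 in pRS426 would show the dosage effect directly.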